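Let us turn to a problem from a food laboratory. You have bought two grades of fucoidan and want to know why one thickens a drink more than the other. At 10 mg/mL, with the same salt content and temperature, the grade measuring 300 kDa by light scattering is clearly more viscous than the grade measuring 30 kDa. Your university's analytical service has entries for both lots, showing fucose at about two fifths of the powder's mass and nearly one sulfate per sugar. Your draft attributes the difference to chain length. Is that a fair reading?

Yes, it is, and I want you to see why you may say so. Think about when a thin solution should make you doubt the bottle. A product sold as fucoidan can consist of something like mannitol, which would add hardly any viscosity, and the light-scattering instrument may nevertheless report a respectable polymer mass. If you had only labels and sizes, you could mistake missing fucoidan for short fucoidan. You would have to establish fucose and sulfate before interpreting anything.

Now look at what the analytical service recorded. Both lots are rich in fucose, measured against the mass of powder, and both are well sulfated. Those values belong to the lots you used, and they are alike. Identity is settled, and you need order no further analysis.

So read the data in the ordinary way. Longer chains sweep out more volume in solution and raise viscosity more at the same mass concentration. Keep chain length as the likely explanation, cite the composition records, and report the temperature, salt content and shear rate.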